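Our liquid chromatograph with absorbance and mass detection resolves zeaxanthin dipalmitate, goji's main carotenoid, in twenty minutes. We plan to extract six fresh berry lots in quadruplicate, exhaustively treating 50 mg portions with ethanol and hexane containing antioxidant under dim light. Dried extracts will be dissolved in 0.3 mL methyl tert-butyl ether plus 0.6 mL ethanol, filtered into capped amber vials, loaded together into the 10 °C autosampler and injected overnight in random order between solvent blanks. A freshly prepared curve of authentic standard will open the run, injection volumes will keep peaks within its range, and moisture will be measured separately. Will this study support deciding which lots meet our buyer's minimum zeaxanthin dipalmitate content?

Zeaxanthin dipalmitate has to survive extraction and then stay dissolved until its vial is sampled. Its conjugated chain can oxidize or isomerize, but antioxidant, dim light, amber glass and cooling should keep both slow over one night. Ethanol could in principle strip off the palmitates, though that needs a catalyst or active enzyme, and little of either should follow the pigment into hexane.

The 50 mg portions are small for a fruit made of skin, pulp and seeds. However, uneven sampling would appear as scatter among our quadruplicates, so we would see it. Ether evaporation would concentrate the samples, but should be slight from cold vials capped until injection.

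The cold has another effect, though. With both hydroxyls esterified to sixteen-carbon chains, this molecule is essentially a wax, poorly soluble in alcohols, and our solvent is two-thirds ethanol. If the berries contain 0.3 to 1 mg per gram, each vial holds 15 to 50 micrograms in 0.9 mL, or roughly 17 to 55 micrograms per mL. That could dissolve at the bench and pass the filter, yet become supersaturated at 10 °C. Crystals could then grow over hours and settle or cling to the glass, leaving the needle to sample depleted liquid.

Our controls could miss this. The standards run fresh, blanks reveal only carryover or contamination, and smaller injections do nothing to the concentration in the vial. Random order spreads the loss across lots without removing it. The richest extracts would lose the most, so acceptable lots could fail.

We should therefore not base lot decisions on the run as written. Overnight precipitation is a credible risk, though far from certain without a solubility figure for this mixture. We should dissolve and filter each extract shortly before injection, and switch to loading everything together only if our richest extract, held overnight at 10 °C and reinjected unshaken, retains its initial peak area. With that change, the study should support the comparison with the buyer's minimum.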